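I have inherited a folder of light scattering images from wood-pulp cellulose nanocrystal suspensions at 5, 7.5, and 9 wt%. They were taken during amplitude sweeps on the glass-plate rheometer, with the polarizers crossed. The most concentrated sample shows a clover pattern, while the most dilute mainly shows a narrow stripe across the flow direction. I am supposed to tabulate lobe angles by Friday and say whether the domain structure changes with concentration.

I could call this a change from elongated domains to another texture, but the stripe might belong to the instrument. Crossed polarizers do not exclude that, and a stray streak could swamp weak lobes.

I therefore need empty-fixture images at the original beam position, polarizer settings, exposure, and gain. One will not do, because I do not know which patch of glass was illuminated. I will step the lower plate around a full turn, then the upper.

If the stripe appears, I will clean or find clear glass and remeasure. Any remaining artifact gets one mask, sized from the blanks and counted as missing data at all three concentrations. Then I can extract azimuthal profiles from a common ring beyond the beam stop.

An angle enters my table only if all peaks reproduce, opposite ones sit roughly 180° apart, and nudging the mask width leaves them in place. I will mark obscured lobes as unresolved, since they could still be there.

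I will call the stripe structural only if all blanks are clear and it follows strain reproducibly after cleaning and reloading.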